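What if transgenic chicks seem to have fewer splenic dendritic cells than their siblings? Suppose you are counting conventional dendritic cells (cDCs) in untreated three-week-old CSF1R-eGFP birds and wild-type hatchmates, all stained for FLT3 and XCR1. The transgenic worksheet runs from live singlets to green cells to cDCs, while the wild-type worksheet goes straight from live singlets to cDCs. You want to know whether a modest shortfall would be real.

Check the worksheets before blaming the birds. In this line, a green gate excludes splenic cDCs that have little or no reporter signal, which can cost about a fifth at this age. Your wild-type samples escape that loss. Reanalyse both genotypes identically, taking the FLT3-high XCR1-positive cluster from all live singlets, and use eGFP only to subdivide it afterwards. If an eGFP threshold was applied during acquisition, rerun the samples without it. Pursue a biological explanation only if the shortfall survives this change.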